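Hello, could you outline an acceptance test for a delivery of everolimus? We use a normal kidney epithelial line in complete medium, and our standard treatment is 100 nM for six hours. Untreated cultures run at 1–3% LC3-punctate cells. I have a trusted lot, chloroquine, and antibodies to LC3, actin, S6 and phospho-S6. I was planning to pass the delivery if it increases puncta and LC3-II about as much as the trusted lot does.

The amount of LC3-II in a cell depends on how fast it is made and how fast lysosomes remove it. Where basal autophagy is high, as in carcinoma cultures with a third or more of their cells punctate, an active inhibitor can speed removal enough to lower the signal. Your cultures sit at 1–3%, so they have no such pool to lose. Go ahead with your plan to look for a rise.

1. Seed all wells at the same subconfluent density, with coverslips for staining and matching wells for lysates. Keep the medium and feeding schedule constant.

2. Treat for six hours with vehicle, the trusted lot or the delivery, using 100 nM drug and equal solvent. Include a parallel set with chloroquine as the ordinary flux control, and check that the cells remain healthy.

3. Fix the coverslips in methanol and stain for LC3. Score at least 200 cells per condition, with the labels hidden, and report the percentage with more than 20 puncta.

4. Blot for LC3-II relative to actin. Measure phospho-S6 relative to total S6 in the wells without chloroquine, which can partly restore phosphorylation.

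5. Run the trusted lot at least three times independently, and use its treated-to-vehicle ratios to set the acceptable range. Record the raw percentages too, because ratios to a very small baseline are noisy.

6. Pass the delivery if puncta and LC3-II rise above vehicle and into that range, and phospho-S6 is lost. If LC3 stays flat or drops while the trusted lot works, quarantine the delivery and retest it.

7. Repeat any run in which the trusted lot fails or chloroquine alone produces no accumulation.

A pass shows that the delivery is active at this dose. If you also need its potency, compare dilution series of the two lots using phospho-S6.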